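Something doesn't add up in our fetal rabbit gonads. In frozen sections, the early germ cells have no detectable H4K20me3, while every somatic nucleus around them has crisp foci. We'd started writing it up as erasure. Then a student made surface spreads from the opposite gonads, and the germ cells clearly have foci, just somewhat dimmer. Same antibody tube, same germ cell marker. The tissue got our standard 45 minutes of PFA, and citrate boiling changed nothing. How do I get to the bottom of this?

Put the erasure claim on hold. Foci in the spreads are good evidence that the mark is there, and I suspect your sections need more fixation. In early mouse germ cells, routine fixation can make reduced H4K20me3 look absent, even after citrate, while extra fixation preserves the signal. The mechanism is uncertain, and you'll need to test it in rabbit. Bright somatic nuclei can't validate a negative in germ cells.

I'd work through it in this order:

1. Thaw spare sections, wash in PBS and post-fix in 4% PFA for 30 minutes at 37°C. Ten minutes at room temperature may not be enough. Rinse, block and stain without retrieval, beside an adjacent untreated section. Recovered foci would implicate the preparation.
2. Reimage the existing sections as z-stacks, letting the soma saturate. Dimmer foci in large nuclei can fall below your display threshold or outside the plane. If they appear, you may simply have a reduction.
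3. Stain sections for total H3 or H4 with your germ cell marker. Blank germ cells would confirm a technical problem, although a positive result doesn't clear this particular epitope.
4. With your next fetus, give one gonad your usual 45 minutes and the other three hours in ice-cold 4% PFA, then section both and stain with and without post-fixation.
5. If more fixation fails, test for masking with 0.5% Triton for 30 minutes, 1% SDS for five minutes, hot Tris-EDTA at pH 9 or a brief, titrated pepsin digestion on separate slides. Or fix fresh-frozen sections for 5 to 10 minutes in 2% PFA, giving some 0.5% Triton for a minute or two on ice first. Check that your marker survives extraction.
6. Validate the spread foci with a second H4K20me3 antibody and a no-primary control, especially if you use an anti-rabbit secondary on this tissue. Also check that you are scoring the same germ cell stage in both preparations, since spreads lose positional information and may favour a subset.

If sections stay blank, use spreads, comparing germ cells and soma on the same slide at identical settings. Spreading itself dilutes signal, so measure integrated intensity relative to total histone before claiming even a reduction. A western blot of sorted cells would provide independent confirmation. Only call a mark erased if post-fixed sections and spreads both lack it.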